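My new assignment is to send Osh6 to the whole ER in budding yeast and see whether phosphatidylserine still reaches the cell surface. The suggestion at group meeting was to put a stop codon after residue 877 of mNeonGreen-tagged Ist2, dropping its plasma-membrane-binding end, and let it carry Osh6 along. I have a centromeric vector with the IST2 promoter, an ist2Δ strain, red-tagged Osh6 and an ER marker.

I can't count on that truncation spreading. Ist2's long tail seems to need two anchors, and with one it can mislocalize and apparently aggregate, even from its own promoter. Another plasma membrane anchor would merely retether it. Instead I'll graft residues 704–761 onto well-behaved ER proteins, with about 40 spacer residues on the ER side. That's untested, and reports on truncations are mixed, so I'll image grafts, truncation and full-length Ist2 alongside the ER marker. Before assaying transport, I need a clean nuclear ring and Osh6 recruitment that a binding-site mutation abolishes.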